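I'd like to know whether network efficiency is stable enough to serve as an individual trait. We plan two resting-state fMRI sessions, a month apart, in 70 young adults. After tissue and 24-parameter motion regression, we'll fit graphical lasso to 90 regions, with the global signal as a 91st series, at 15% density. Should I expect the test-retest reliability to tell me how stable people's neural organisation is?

Only in part. You are relying on a penalized model to adjust for a shared signal simply because that signal is among its variables. Ordinary regression subtracts the whole fitted contribution of a nuisance. A penalized fit can shrink the nuisance's links, even to zero, and leave its contribution behind.

That may be why a global node does so little in graphical lasso, although the reason isn't established. At about 5–25% density, graph metrics remain related to head motion despite your other regressors, and few such effects appear only once graphs are denser. People who fidget at one visit tend to fidget at the next, so your reliability could be inflated by a stable habit of moving.

Expect the 91st series to leave the motion relationships unchanged. Regressing the global signal out before fitting does reduce them, though the evidence is limited to young adults. For each region, fit x = a + b·g + e, where g is the global signal, and give graphical lasso the 90 residual series. Keep a version without this step, since it can distort real differences too. In both versions, correlate efficiency with mean framewise displacement at matched densities of roughly 2–50%. Then report reliability before and after adjusting efficiency for mean displacement and mean connectivity.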